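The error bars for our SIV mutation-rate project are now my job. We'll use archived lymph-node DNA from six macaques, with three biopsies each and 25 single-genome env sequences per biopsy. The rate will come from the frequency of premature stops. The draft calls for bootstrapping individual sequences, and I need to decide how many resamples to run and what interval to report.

Resampling rows assumes that each row is separate evidence. If several inherited their state from one source, the bootstrap faithfully reproduces the overcount, and no number of resamples repairs it.

Could my stops be inherited? They aren't always lethal in vivo, probably because intact genomes lend the missing proteins, and an integrated provirus can also multiply with its cell. So I suspect that one mutation could occupy several rows, centring my interval too high. Recurrence across biopsies, with shared mutations outside hotspots, would support that.

But this is cellular DNA. In HIV-1, that material is rich in APOBEC3-made stops, which recur independently even among a few dozen genomes. If our samples are similar, merging every match would erase real events. I have to sort the sites before I can define the count.

First, then, I'll look for excess G-to-A at tryptophan codons in APOBEC3-preferred contexts. If it's there, those targets get a separate rate, and their repeats stay unless I have evidence of common descent. Elsewhere, 75 genomes per animal make chance recurrence negligible, so I'll pool biopsies and count each identical stop once per animal and founder lineage. That gives N, while T includes the possible stop-creating substitutions at those sites in every sequence. I'll replace the bootstrap with exact Poisson limits on 3N/T, and list the repeats beside the uncollapsed estimate.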